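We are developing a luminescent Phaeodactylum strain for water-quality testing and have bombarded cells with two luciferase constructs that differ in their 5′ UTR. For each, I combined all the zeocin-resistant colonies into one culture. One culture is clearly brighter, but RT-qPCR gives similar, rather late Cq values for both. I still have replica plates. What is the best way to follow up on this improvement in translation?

You haven't established a translational effect yet. If most colonies are silent, both RNA measurements may largely reflect background, while the more sensitive light assay still separates the constructs. Compare those late Cq values with untransformed cells and reactions lacking reverse transcriptase.

Then return to your replicas and assay the same number of random clones per construct, say 160. Correct luminescence for the parent's signal and normalize to chlorophyll. Should only a few light up, grow each construct's five best separately, confirm that they still glow, and prepare DNase-treated RNA from each. Take transgene Cq minus reference Cq, subtract the control construct's mean value, and convert this ΔΔCq with 2^(−ΔΔCq). That compares your best clones only, so also state the share expressing and your original pool activities.

I am extrapolating from Chlamydomonas, where non-expressers often dominate, though expressers span under 5% to about 80%. Even there, the evidence for masking is sparse and labs disagree. Test it in your diatom by seeing whether mRNA rises with brightness across the clones.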